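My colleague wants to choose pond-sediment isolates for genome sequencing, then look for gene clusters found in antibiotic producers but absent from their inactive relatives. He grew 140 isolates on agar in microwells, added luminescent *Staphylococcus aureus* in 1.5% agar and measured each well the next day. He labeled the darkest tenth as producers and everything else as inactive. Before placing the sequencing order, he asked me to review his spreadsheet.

Sorting by brightness and sequencing both groups is the natural first move, but the genome comparison depends on those labels being right. My main concern is the overlay. Hydrophobic antibiotics appear to move poorly through agar, letting reporter cells persist along the wall. Just a hundredth of the normal light is still at least ten times background. Real producers could thus enter his inactive group, carrying the very clusters he hopes to find. Meanwhile, strong competitors could enter the darkest tenth without making any antibiotic.

I recommend imaging a plate for bright rings and then repeating the assay with a liquid reporter suspension.

1. Regrow the isolates in triplicate in black plates, on 100 µL of agar, for a week at 30°C in high humidity. Reserve an additional replica without reporter.
2. Subculture overnight reporter 1:100 in LB at 37°C until OD600 reaches 0.4. Bring it to 5 × 10^7 CFU/mL, dilute a hundredfold into nutrient broth and dispense 100 µL per well.
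3. Include reporter alone, blanks without reporter, established nonproducers and a strain that makes a hydrophobic antibiotic.
4. Keep the plates humid at 30°C, measuring at 24 hours and once more at 48.
5. Label an isolate a candidate only when its signal does not exceed blank mean + 4 × blank SD. Set aside borderline isolates whose replicates disagree.
6. Look for Z′ above 0.5, where Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean). Validation of this assay is narrow, so also make sure the control strains fall on the correct sides of the cutoff.
7. Rule out strong acidification and confirm candidates by inhibition zones, testing extracts in broth when no zone appears.

He can then sequence the confirmed producers, without treating their readings as potency scores. Their relatives should be labeled "no activity detected" and have their extracts checked before serving as negatives, because weak producers will still glow.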